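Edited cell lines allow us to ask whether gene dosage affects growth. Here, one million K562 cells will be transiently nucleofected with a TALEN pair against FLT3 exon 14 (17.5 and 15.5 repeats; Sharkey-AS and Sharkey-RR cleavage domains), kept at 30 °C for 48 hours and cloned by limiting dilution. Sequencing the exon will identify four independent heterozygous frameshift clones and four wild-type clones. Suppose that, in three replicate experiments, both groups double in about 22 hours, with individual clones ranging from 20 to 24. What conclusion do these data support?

Let's follow the edit from the nuclease to the doubling time. The TALENs enter the cells, cut and are diluted away, but any cuts elsewhere could leave permanent mutations. Could those mislead us? We have no growth difference to misattribute, so they would have to conceal one, speeding growth by about as much as FLT3 loss slowed it in four independent clones. The two cleavage domains are designed to work as a heterodimer, which restricts off-target cutting, and such repeated cancellation is very unlikely.

Next, the edited cells pass through limiting dilution, where very slow growers could be left behind. For that to hide an effect, all four recovered heterozygotes would need to have compensated back to the wild-type rate. We can't strictly exclude this, but nothing here suggests it, and moderately slow clones would ordinarily still be recovered.

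Then we follow the allele into protein. An exon 14 frameshift should trigger transcript decay or truncate the receptor before its kinase domain, so that copy is very probably inactive. The remaining sequence still supplies whatever FLT3 the cells make, and we haven't measured that amount. K562 expresses little FLT3 and is driven by BCR-ABL1, so there may be little signalling to lose. This limits how widely we can apply the result, but makes unchanged growth just what we would expect.

Finally we reach the numbers. Both groups double in about 22 hours, with clones scattered by roughly 10% either way. A large slowdown would stand out, while a shift of an hour or so could escape us.

We can conclude that a heterozygous FLT3 exon 14 frameshift has no detectable effect on K562 proliferation under these culture conditions. That is a sound negative result, though it doesn't establish that protein was halved, that complete loss is harmless, or that FLT3-dependent cells would behave similarly.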